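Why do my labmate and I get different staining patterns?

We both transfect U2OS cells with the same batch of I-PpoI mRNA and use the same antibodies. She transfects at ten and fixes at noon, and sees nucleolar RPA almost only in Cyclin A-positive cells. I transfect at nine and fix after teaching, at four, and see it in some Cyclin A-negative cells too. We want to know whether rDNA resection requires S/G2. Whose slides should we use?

Best answer: Both patterns can come from one process caught at different moments. S/G2 cells resect rDNA breaks within 2 hours of transfection, whereas G1 cells begin showing RPA after about 4. Her cells had 2 hours and yours had 7, so your slides will understate the stage dependence. One untested explanation is that ongoing cutting creates persistent breaks that G1 eventually processes.

Use her timing for the main comparison, and connect your observations with a shared transfection fixed at 0, 1, 2, 4 and 6 hours. First verify similar early γH2AX in both Cyclin A groups, since uncut cells would also lack RPA. Score internal and peripheral nucleolar foci against a nuclease-dead control. At each time, calculate the percentage of damaged cells with RPA in each group. Confirm that CtIP knockdown reduces it.

If the gap opens early and then narrows, report two findings: prompt resection favours S/G2, and G1 resection emerges with extended exposure. The late response varies between lines and may be modest in cancer cells, so your curves need not meet.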